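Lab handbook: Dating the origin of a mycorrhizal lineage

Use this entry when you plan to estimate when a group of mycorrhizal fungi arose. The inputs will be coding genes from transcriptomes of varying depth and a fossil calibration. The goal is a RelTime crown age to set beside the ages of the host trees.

1. Budget for several runs. With treePL and one fossil, one plant family's crown can shift roughly 15–20 million years between analyses of the same reads and genome, despite a steady backbone. Whether fungi in RelTime behave similarly needs checking.
2. Re-date requiring about 15%, 50% and 80% of genes per transcriptome, because filtering alters both gaps and species sampling.
3. Date codon-aware and ordinary alignments with topology and settings fixed, to isolate alignment.
4. Vary calibration bounds separately, since one interval reflects only one setup.
5. Report the spread, or call the age stable to these choices if nothing moves it.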